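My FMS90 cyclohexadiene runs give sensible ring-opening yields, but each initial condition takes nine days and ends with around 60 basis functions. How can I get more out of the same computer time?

Stochastic selection (SSAIMS) is probably your biggest saving. The cost grows up to quadratically with basis size, because overlapping pairs need extra electronic structure calculations, and many of your 60 functions will have separated into groups that no longer interact. SSAIMS keeps one group, chosen with a probability given by its population, so the basis stays small and the averages are approximately preserved.

If your build has AIMSWISS, try that first, as it needs no selection threshold. Otherwise, use the energy or overlap criterion and compare two thresholds tenfold apart. Test on about five finished initial conditions with three to five seeds each, and check that the mean S1 decay and ring-opening yield agree with your full runs within the sampling error. Selecting too aggressively removes functions while they are still exchanging population.

Next, look at how much time goes on the ground state. If most functions are on S0, stop propagating them in FMS90 once they have decoupled, record their weights, and finish them as independent classical trajectories. These can run in parallel, and 100 to 200 fs is usually enough to classify the ring as open or closed from the breaking bond's length. Use a method that can describe the bond breaking, and keep counting their weights in the yield. You can also end each spawning run when the excited population falls below about 5%.

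If many children never gain even 1% of the population, raise the coupling threshold a little, or the minimum population for spawning up to 0.01, and recheck the yield and S1 decay. Keep the overlap threshold omax at about 0.4 to 0.6 rather than using it to trim the basis. It sets both the minimum parent-child overlap and the maximum overlap with existing functions, so either extreme can reject useful spawns and artificially slow the decay. I'd leave the active space and time step alone, since your results depend on them.

Spend the savings on more initial conditions, which usually limit the precision of a yield more than basis size does. Many small jobs also tend to use cores better than a few wide ones. If you only need yields and lifetimes, surface hopping with a decoherence correction is a good fallback, with your existing runs as the benchmark.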